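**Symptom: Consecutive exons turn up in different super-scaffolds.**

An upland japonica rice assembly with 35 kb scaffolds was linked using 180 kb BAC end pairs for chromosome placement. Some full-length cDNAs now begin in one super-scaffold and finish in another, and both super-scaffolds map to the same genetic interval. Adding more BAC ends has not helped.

**Explanation:** Links reaching five scaffolds ahead cannot reliably order adjacent ones, which end up in parallel chains.

**Action:** Return to the plasmid scaffolds and supply the missing middle range. Align them to an independent assembly of a close cultivar, even a fragmented one. Merge those that anchor uniquely and consecutively on one of its scaffolds, given two pieces of evidence. Use the relative for order and orientation while keeping your own bases. Reapply the BAC pairs afterward, and compare marker order with the genetic map, since borrowed layouts can hide rearrangements.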